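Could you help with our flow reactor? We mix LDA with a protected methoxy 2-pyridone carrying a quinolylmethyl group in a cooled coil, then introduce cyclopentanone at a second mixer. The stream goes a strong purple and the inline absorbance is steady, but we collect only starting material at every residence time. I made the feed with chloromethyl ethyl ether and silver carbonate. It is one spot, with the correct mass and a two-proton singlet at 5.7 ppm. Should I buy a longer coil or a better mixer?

Check the feed before buying either. It is probably protected on nitrogen. The rule that silver gives O-alkylation can reverse with this chloromethyl ether, and both isomers fit your data. The N-isomer can give a purple anion that does not add to ketones, perhaps because it is too stabilised, so your detector cannot predict success.

First, run a carbon spectrum. The protecting group's acetal methylene should be near 91 ppm on oxygen. If it falls at 71–78 ppm, confirm nitrogen attachment by HMBC correlations to the carbons on both sides of that atom.

If confirmed, remake the feed without silver. Stir the parent pyridone, 0.3 M in dry DMF, with diisopropylethylamine (2 equivalents) and chloromethyl ethyl ether (3 equivalents) for 3 hours at ambient temperature. Contain this volatile carcinogen carefully. Keep to DMF, since dichloromethane can tip the balance towards nitrogen. After aqueous workup, separate the isomers on silica.

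The evidence covers few compounds, so check your crude ratio by NMR and try the purified O-ether in a flask at −78 °C before returning to flow.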